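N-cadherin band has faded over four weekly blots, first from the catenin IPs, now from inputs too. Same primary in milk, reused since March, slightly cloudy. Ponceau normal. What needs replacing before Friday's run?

Replace the diluted primary. Cloudy milk that has been reused since March is very likely contaminated, and each blot has also removed some antibody. Weak co-IP bands would disappear before the stronger inputs, just as you've seen, while the normal Ponceau argues against a loading or transfer problem.

Discard it without topping it up or filtering it, and make a new dilution from stock in a clean tube, at the concentration that originally worked. Use freshly made 5% milk in TBST, wash the incubation box, and remake the TBST if it is old or cloudy.

You can check the fix before Friday with your latest membrane. Rewet it if needed, wash, reblock and incubate in fresh primary overnight at 4 °C. There is no need to strip it. If the input band returns at around 130 kDa, you're ready, and you may recover that experiment's IP result too.

If it stays faint, suspect the secondary or ECL next, unless they are working well on other people's blots. Assuming you use HRP, spot a microlitre of diluted secondary on a scrap of membrane and add substrate. No signal means one of them has failed, and borrowing a working bottle will tell you which. Should both pass, run freshly made lysate beside your current input. A band only in the fresh lane points to sample degradation, while two blank lanes point to the primary stock, so try another aliquot or borrow an antibody. If it's still unresolved on Friday, do the IPs anyway and freeze the eluates in sample buffer.

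In future, keep primary in milk for only a few days. For longer reuse, dilute it in 3 to 5% BSA in TBST with 0.02% sodium azide, store it at 4 °C, and retire it after about a month or five uses. Keep azide out of the secondary, since it inhibits HRP.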